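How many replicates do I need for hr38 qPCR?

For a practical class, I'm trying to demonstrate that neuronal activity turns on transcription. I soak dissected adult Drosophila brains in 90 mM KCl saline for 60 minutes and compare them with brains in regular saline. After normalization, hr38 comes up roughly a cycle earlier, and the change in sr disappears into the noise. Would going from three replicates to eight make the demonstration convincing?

Extend the soak to 90 minutes before adding replicates. The familiar one-hour harvest works for optogenetic and thermogenetic activation, but potassium-induced expression lags in fly brain explants. Since cycle shift equals log2(fold change), your result is about twofold, which is typical that early. More replicates would only measure a small response more precisely. Keep KCl present throughout, lyse promptly, and compare hr38 with both 90-minute saline and freshly dissected samples. This timing rests on limited evidence, so try 60, 90 and 120 minutes before the class if you can.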